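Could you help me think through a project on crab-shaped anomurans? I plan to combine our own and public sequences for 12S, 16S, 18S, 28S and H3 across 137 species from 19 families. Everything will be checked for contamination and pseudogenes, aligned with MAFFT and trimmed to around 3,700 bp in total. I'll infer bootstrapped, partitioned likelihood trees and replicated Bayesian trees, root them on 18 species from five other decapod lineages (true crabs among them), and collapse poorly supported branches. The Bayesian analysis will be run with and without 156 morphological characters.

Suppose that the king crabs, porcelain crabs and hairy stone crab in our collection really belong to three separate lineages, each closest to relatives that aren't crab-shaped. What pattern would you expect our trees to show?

I'll start with what the genes would record. If the crab shape arose in three separate lineages, each should share substitutions with its own differently shaped relatives. Ribosomal genes and H3 have no particular reason to converge just because a carapace broadens and an abdomen folds under.

I do wonder about the root. Distant outgroups can attract long branches, so a divergent anomuran lineage might be pulled towards the base. But simply moving the root leaves the underlying connections intact. To unite the three crab-shaped groups, the artefact would have to detach at least two from their true relatives and carry them across several branches. With 18 outgroup species from five lineages and dense sampling to break up long branches, I think that is unlikely. Some shuffling of the deepest splits is more plausible, and wouldn't alter the answer.

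Could morphology draw them together instead? Several of the 156 characters may describe the same convergent shape, but they would have to outweigh both the remaining anatomy and the informative sites in 3,700 bp. The runs without morphology would expose that effect anyway.

So I'd expect the crab-shaped anomurans to be polyphyletic, appearing in three separate places. King crabs should sit among the pagurid hermit crabs, porcelain crabs with the galatheoid squat lobsters, and the hairy stone crab, Lomis, elsewhere, most likely near the aeglids and chirostyloids. True crabs should fall outside Anomura. The likelihood and Bayesian trees should agree on that separation, with or without morphology, even if some deep branches collapse. That pattern would support repeated evolution of the crab form, most simply three times.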